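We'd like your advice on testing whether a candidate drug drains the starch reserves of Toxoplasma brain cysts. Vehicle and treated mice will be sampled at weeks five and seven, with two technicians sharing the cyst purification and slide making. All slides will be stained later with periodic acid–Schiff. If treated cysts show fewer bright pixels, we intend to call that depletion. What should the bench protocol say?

Make both technicians preserve every slide identically. These cysts lose brightness when fixed and stored in methanol at −20 °C, relative to paraformaldehyde and cold buffer. Dimming is exactly what you hope the drug will cause, so methanol in the treated arm alone could mimic success, and methanol in the controls alone could hide it. An all-methanol series does preserve the broad pattern over infection, but a new experiment should start with paraformaldehyde.

Specify 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes on the mounted cysts, with storage in PBS at 4 °C. Prolonged holding in PBS isn't established as harmless, so keep treated slides and their controls equally long. Stain them together using 0.5% periodic acid for 5 minutes and then Schiff reagent, 1:10 in tap water, for 10 minutes away from light. Use one unsaturated exposure and one set of thresholds.

Because the signal naturally changes during infection, judge the drug against vehicle cysts from the same week, and admit only identically preserved slides to that comparison.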